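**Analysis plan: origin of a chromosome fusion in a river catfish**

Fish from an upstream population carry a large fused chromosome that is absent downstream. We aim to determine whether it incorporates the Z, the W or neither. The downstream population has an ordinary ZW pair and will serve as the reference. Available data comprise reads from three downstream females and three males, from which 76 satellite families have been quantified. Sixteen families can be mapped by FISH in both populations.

The natural first move would be to sort the families by female/male ratio and map the top sixteen. We will not rely on that, because tracing a fusion requires landmarks on both sex chromosomes, and many will show no bias. The ratio approximates R = (A_female + Z + W)/(A_male + 2Z), with A denoting autosomal copies. Where A dominates, even a prominent W block barely moves R. Equal arrays on opposite arms do not move it at all. An extreme value with a large excess of reads may also reflect autosomal polymorphism, and could lead us to call an autosomal fusion sex-linked.

**Quantification.** We will compute R from abundances normalized to library size. Families under 0.02% of the genome will be retained if R ≥ 2 or male reads are absent, as potential W-exclusive markers.

**Panel chosen independently of R.** At least eight probes will be assigned in this order:

1. We will include satellites mapped to sex chromosomes in related catfishes.
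2. We will add those in a RepeatExplorer supercluster with ribosomal DNA, especially if the sex pair bears a silver-stained nucleolar organizer.
3. We will fill the panel with clearly tandem families, covering both the largest and those near 0.1–0.25% of the genome. Hybridization to both sexes will show whether the largest are informative, uniformly centromeric or dispersed.

**Biased panel.** No more than eight probes will target families with R ≥ 2, no male reads or R < 0.75. In each direction, abundant families will precede rare ones.

**Validation.** Several downstream fish per sex, including sequenced individuals where available, will be scored for arm, position, number and brightness of sites. Two-color FISH will orient probes that mark both chromosomes. Only landmarks consistent across individuals will be used to interpret the fusion.

**Limitations.** The panel sizes and abundance range are working choices supported by few species. Further sequencing would reduce false positives without revealing positions. If no satellite proves diagnostic, we will report the fusion's identity as unresolved.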